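When you link GWAS loci to genes through expression or splicing, an additive scan can miss recessive loci, leaving their genes unexamined. For bull fertility in Brown Swiss cattle, recessive coding reveals loci that additive coding misses and strengthens those it finds. Although S-PrediXcan's prediction models use allele dosage, passing recessive statistics to it and to colocalization yields candidate genes at the missed loci.

Additive coding loses power because, under Hardy-Weinberg proportions, it retains only about 2q/(1+q) of the chi-square signal for a fully recessive allele of frequency q, or one third at q = 0.2. Dosage weights probably remain useful because the same haplotype alters splicing additively but impairs fertility mainly in homozygotes.

If you suspect recessive loci, compare both inputs, with this recipe as the first thing to try:

1. Alongside the additive scan, code reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and 0/0/1. Require minor allele and tested homozygote frequencies above 0.5%.
2. Keep the recessive coding with the smaller P value per variant. Reverse the sign of 1/0/0 effects so that all refer to the alternate allele.
3. Run S-PrediXcan on both inputs with the same expression and splicing models from each relevant tissue, requiring zscore_pval < 0.05 and rho_avg > 0.1. Keep Bonferroni-significant hits whose prediction-performance P value is below 0.05 divided by the number of hits.
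4. Run coloc.abf on both inputs within ±5 Mb of peaks with P < 5×10⁻⁸ in either scan. Keep genes with PP.H4 > 0.8 and PP.H3 < 0.5.
5. If some genes pass only with recessive input, repeat steps 1–3 with simulated null traits that preserve relatedness, since gene P values may be miscalibrated. An inflated null calls for empirical thresholds. A clean null supports the P values without confirming the gene.

Expect candidates rather than proven causes. A strong locus can yield no gene, and another can yield several. A well-supported gene can fail colocalization in one tissue and pass in others. Colocalization cannot separate tightly linked variants, so a gene may pass merely by sharing a long haplotype with the true cause. Don't assume that the approach carries over to other breeds, traits or species, to partial dominance or beyond breed-matched reproductive tissue panels.

Additive statistics remain right when loci act additively, and recoding adds nothing without minor-allele homozygotes. If both inputs give the same genes, the switch is unnecessary. But when recessive peaks are stronger, don't rule out recessive statistics because the models use dosage. Run them beside the additive ones, and follow up the extra genes that colocalize and survive the null check.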